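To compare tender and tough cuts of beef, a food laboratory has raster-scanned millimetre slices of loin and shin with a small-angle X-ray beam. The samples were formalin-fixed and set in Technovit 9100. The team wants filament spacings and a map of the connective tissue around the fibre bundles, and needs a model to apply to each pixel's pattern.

The model follows from what repeats in the embedded sample. A hexagonal filament lattice with lattice constant a scatters at q(1,0) = 4π/(√3a) and q(1,1) = 4π/a. Processing into Technovit 9100 reduces a to about 0.7a, so both positions rise about 1.4-fold while their ratio remains √3. Peaks normally near 0.17 and 0.30 nm⁻¹ thus leave their usual windows.

Start instead near 0.25 and 0.43 nm⁻¹ and refine on summed equatorial sectors. Then fit two loosely bounded Gaussians plus background per pixel, reporting d = 2π/q as a processed spacing.

Collagen's axial density modulation gives orders at q = 2πn/D, with D about 64–67 nm. Their intensity depends on that modulation's contrast and regularity, and after this embedding it can become undetectable, for unknown reasons. Neither toughness nor survival in ethanol predicts the outcome. Include collagen terms only when summed meridional profiles reveal them. Otherwise, map connective tissue by staining, since it may still be abundant.

Little evidence underlies these expectations, so check unprocessed pieces and pieces withdrawn just before embedding.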